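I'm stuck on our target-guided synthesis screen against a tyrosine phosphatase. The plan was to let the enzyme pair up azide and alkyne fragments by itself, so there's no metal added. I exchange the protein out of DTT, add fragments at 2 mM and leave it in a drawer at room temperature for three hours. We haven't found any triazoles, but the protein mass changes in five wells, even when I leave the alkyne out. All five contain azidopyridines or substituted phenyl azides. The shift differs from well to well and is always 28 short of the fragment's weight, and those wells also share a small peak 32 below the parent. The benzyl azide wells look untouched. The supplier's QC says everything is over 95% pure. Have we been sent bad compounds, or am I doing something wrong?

Your compounds are probably fine. The likeliest explanation is that the aryl azides themselves react with the phosphatase's catalytic cysteine. At millimolar azide, a reactive thiol can attack without metal, alkyne or light, releasing nitrogen gas and leaving a sulfenamide (protein-S-NH-aryl). That gives a shift of fragment minus 28, and its tracking each fragment argues against a shared contaminant. Aryl azides, especially electron-poor ones, are much more reactive toward thiolates than benzyl azides are.

The peak 32 below the parent fits loss of sulfur, which can accompany this adduct and would be the same for every fragment. Its origin is uncertain, and it may be the adduct breaking down in the spectrometer. Check the spacing carefully, since 34 would indicate dehydroalanine. Either would implicate cysteine.

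The main alternative is photolysis during setup or in the LC's UV detector, which gives the same adduct mass. Degraded stocks come a distant third.

I'd take your strongest one or two compounds through these checks:

- Repeat under red light with the UV detector bypassed, sampling at 0, 30 and 180 minutes alongside a vehicle-only control. An adduct that still builds up indicates a dark reaction.
- Compare the catalytic Cys-to-Ser mutant, or enzyme pretreated with iodoacetamide. Losing both new peaks points to cysteine, and the mutant identifies which one.
- Soften the ion-source conditions. If the minus 32 peak falls as the adduct rises, fragmentation is likely, and the adduct peak alone understates the modification.
- Measure activity after desalting, with and without 10 mM DTT, to see whether the damage reverses.
- Map both changes by LC-MS/MS, using a quick pepsin digest without reductant, since a sulfur-nitrogen adduct may not survive a standard workup.
- Check the stocks by LC-MS and retest one from fresh solid.

For the screen, use benzyl and other alkyl azides, or try the Cys-to-Ser mutant as the template if you need the aryl ones. Don't add DTT back with aryl azides, as it reduces them to amines. Count those five wells as uninformative, since their active sites may have been blocked.

The missing triazoles may be a separate problem, because templated cycloaddition is slow and low-yielding. Allow 24 to 72 hours if the enzyme stays active, use a known binder as one partner, and search by selected-ion LC-MS against no-enzyme and inhibitor-blocked controls.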